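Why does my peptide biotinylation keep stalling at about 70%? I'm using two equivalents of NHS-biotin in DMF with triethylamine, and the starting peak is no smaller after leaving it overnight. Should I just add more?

One more addition is worth trying, but check the base and test a small aliquot first. A plateau that survives overnight means the ester is gone, the amine is protonated, or the remaining material can't react.

1. There may be too little active ester. NHS-biotin hydrolyzes in damp storage, and old DMF contains dimethylamine, which consumes it. Aged triethylamine can also contribute reactive amines. Use fresh ester, warmed before opening, with anhydrous amine-free DMF or DMSO and fresh base. Any Tris or ammonium salts carried in with the peptide need removing.
2. There may be too little base. Purified peptides usually carry TFA on every basic group, plus some excess, and the reaction releases acidic NHS. Use enough triethylamine or DIPEA to cover the counterions plus about three equivalents, often five to ten in total. A drop on wet pH paper should read 8 to 9.
3. The remaining peak may not be your starting peptide. A capped or pyroglutamyl impurity can elute close by and, if the N-terminus is your only amine, will never label. Check its mass for +42 (acetyl), +28 (formyl), +96 (trifluoroacetyl), or a loss of 17 or 18. Such material has to be purified away.

To tell these apart, take two small aliquots of the stalled mixture. Add base alone to one, and base plus two equivalents of fresh ester to the other, then run LC-MS after an hour. Progress with base alone means it was too acidic, while progress only with new ester means the reagent was spent. If neither moves and the mass is correct, suspect aggregation and try DMSO.

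For the next batch, I'd use about 5 to 10 mM peptide and three equivalents of fresh ester for one to two hours at room temperature. The product should gain 226.08 Da. Avoid a huge excess, which can acylate tyrosine, serine and threonine. If that happens, brief hydroxylamine treatment near pH 8.5 removes those esters and leaves the amide intact.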